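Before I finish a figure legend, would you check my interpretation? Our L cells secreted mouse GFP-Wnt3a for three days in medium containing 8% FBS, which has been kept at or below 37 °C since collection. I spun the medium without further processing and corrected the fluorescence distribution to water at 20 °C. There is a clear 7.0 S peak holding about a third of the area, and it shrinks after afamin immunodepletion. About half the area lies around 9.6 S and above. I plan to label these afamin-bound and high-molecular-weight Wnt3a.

Go ahead with those labels. The afamin share can be artificially low when serum has been inactivated at 56 °C, which impairs formation of the complex. Yours has never exceeded culture temperature, so that concern does not apply and you need no additional cultures to address it.

Your proportions are what intact serum should give. The 7.0 S position fits Wnt3a–afamin, and its response to immunodepletion supports the assignment independently. Although that peak may be the tallest, the broad, faster region normally contains more signal.

For the figure, overlay the original and depleted distributions, mark your integration boundaries, and report each region as a fraction of total area. State how you handled any albumin-associated background near 4.2 S, and give the serum conditions in the methods.

Call the 9.6 S species a probable trimer, since sedimentation alone does not establish its composition. Give no masses for the faster peaks, which shift with dilution and may include serum components. Keep your neutral wording for them, because they appear to remain capable of signaling.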